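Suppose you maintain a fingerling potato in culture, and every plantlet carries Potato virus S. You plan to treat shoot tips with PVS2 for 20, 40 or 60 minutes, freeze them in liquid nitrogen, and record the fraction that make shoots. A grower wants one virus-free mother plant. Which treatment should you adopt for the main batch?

The usual approach is to adopt the time with the best regrowth, but ordinary exposures give potato plants that still carry virus S. Cutting the time to 5 minutes only lowers regrowth and leaves the infection. The most useful change is to treat the shoots before cutting tips.

1. Grow the shoots for four weeks on 100 mg/L ribavirin. After freezing, roughly 10–30% of tips regrow, and most of those plants are clean. If antivirals are ruled out, give two weeks of 16-hour days at 40°C and nights at 28°C. Heat followed by freezing gives roughly 10–25% regrowth, with a fifth to two-thirds of the plants clean.
2. Cut 1 mm apical tips. Preculture them in 0.3 M sucrose for 24 hours and then 0.7 M for 16 hours.
3. Apply PVS2 for 60 minutes at 22°C, and freeze on foil in liquid nitrogen for an hour.
4. Thaw in 1.2 M sucrose prewarmed to 40°C, and leave for 20 minutes at room temperature.
5. Hold overnight on 0.6 M sucrose, move to recovery medium, and keep dark for a week.
6. Count organized shoots, since many surviving tips never regrow.
7. Run RT-qPCR at three months, and retest negatives after three months in the greenhouse.

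If neither pretreatment is possible, compare your usual exposure with 135 minutes, freezing both groups. The long exposure costs at least 95% of tips and yields about one clean plant per 60, an estimate resting on very few plants. Some regenerants remain infected, so let virus tests decide. Keep the usual time if it gives clean plants, and scale up generously if only the long one does. If neither does, use more tips or reconsider pretreatment.

For this fingerling, adopt ribavirin followed by the 60-minute exposure and freezing.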